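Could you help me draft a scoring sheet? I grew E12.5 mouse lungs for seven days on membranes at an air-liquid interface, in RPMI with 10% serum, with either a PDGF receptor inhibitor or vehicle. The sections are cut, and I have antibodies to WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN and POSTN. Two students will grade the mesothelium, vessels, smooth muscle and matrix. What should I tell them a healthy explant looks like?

Leave a mesothelial outline out of your definition of healthy, even on the air-facing side. After a week in culture, WT1, ALDH1A2 and KDR can lose their embryonic patterns in controls too. Build the sheet around EMCN, ACTA2, TAGLN and POSTN, which tend to hold.

The evidence is limited, so first stain day-seven vehicle explants alongside uncultured E14.5 lung, and keep only markers that label the right structures across independent explants. Unless WT1 or ALDH1A2 passes, have the students write "mesothelium not assessable" and deduct nothing for missing or patchy staining.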